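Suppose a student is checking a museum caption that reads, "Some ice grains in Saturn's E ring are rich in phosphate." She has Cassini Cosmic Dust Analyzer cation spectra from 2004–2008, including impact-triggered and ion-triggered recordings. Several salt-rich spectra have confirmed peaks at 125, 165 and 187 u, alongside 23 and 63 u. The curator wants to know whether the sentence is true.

1. Most people would simply point to the identified peaks. Is that enough?

Yes. Those peaks identify phosphate-rich grains.

2. When would trigger mode matter?

It matters when estimating their share. Recognized phosphate-rich grains occur mainly in impact-triggered recordings, so their share of all salt-rich spectra is nearly threefold smaller than their share of impact-triggered ones.

3. What should she tell the curator?

The caption claims only that such grains exist, which involves no denominator. She should approve it as written.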